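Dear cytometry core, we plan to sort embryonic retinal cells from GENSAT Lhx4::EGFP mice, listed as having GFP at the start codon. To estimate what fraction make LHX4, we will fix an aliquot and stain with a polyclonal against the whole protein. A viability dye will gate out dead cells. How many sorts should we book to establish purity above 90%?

Dead cells soaking up antibody are the usual concern, but your gate deals with those.

Our concern is that selection and verification may detect the same thing, so repetition would only reproduce their error. Clearing, death stains and colony counts all overlook a yeast that responds to its neighbour by changing shape, because all depend on impaired growth or survival.

This line's GFP carries a short native LHX4 fragment, which a polyclonal can recognise. If yours does, nearly every green cell you collect will stain, whether or not it makes native LHX4.

Before booking, confirm the junction by sequencing, and inspect sections for cytoplasmic stain tracing GFP, absent from nontransgenic littermates. Test the antibody on other cells expressing the fusion. If it binds, measure purity with in situ probes against Lhx4 RNA absent from the transgene transcript, reporting it as RNA expression. Use the variation in that measurement to set the number of sorts.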